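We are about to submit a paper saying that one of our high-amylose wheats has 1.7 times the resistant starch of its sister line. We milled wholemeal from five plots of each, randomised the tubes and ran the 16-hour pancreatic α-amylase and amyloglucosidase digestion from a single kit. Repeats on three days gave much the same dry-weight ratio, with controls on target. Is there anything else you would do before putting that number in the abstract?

The usual approach is to run samples together and trust reagent effects to cancel, but that works only if both samples shift by the same factor. With wheat wholemeal, another pancreatic α-amylase lot may double one flour's reading and raise another's only modestly, while controls and purified starch hardly change. Your three repeats all used one lot, so they could not detect this.

Note that lot's number and order a different one. Assay the same ten flours with both over several runs, keeping the remaining reagents fixed and including stored normal and high-amylose reference wholemeals.

For each lot, average the natural logarithms of each plot's results. Take the difference between the two lines' means, and exponentiate it and its confidence limits, treating plots as the replicates.

If both ratios are near 1.7, keep your sentence. Otherwise, publish both, and say that the line is higher only if both show it. The evidence behind this concern is limited, so your lots may agree. If they do not, neither can be assumed correct.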